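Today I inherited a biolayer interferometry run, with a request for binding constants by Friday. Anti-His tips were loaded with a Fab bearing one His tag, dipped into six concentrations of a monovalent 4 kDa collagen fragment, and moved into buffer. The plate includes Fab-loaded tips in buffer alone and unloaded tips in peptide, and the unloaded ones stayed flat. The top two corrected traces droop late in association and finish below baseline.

Most people would start with a global 1:1 fit, and I am tempted. But that assumes my sample and buffer tips shed Fab equally. Antigen binding can apparently dislodge singly tagged Fab, and my buffer tips never met antigen. Each Fab outweighs this peptide about twelvefold, so slight loss could inflate kd and distort ka. The flat unloaded tips rule out reference binding.

I will therefore split the phases. I will stop each association trace before its droop, fit R = Req × (1 − exp(−kobs × t)), and take ka from the slope of kobs against molar concentration. Timing from the move into buffer, I will fit R = A × exp(−kd × t) + offset, letting the offset go negative. Then KD is kd/ka.

The explanation is unproven, and I am borrowing it from SPR. I need a straight kobs plot, an intercept near kd, and no rise in kd with concentration. If residuals curve, or shifting windows or dropping the top trace moves my estimates, I will request biotinylated Fab and streptavidin tips.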